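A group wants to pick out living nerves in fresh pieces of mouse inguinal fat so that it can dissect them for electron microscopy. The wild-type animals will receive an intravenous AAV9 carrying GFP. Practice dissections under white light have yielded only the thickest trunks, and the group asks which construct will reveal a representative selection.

An axon glows only if the capsid reaches its neuron and the promoter works there. Endogenous synapsin, present in most of these nerves, guarantees neither, and AAV9-hSyn1 can miss both tyrosine hydroxylase (TH)-positive and CGRP-positive fibres. Anti-GFP staining does not recover them. Since the same capsid reaches both classes with ubiquitous promoters, it follows that you should change the promoter. Choose EF1α, which gives less non-neuronal background than CAG, and obtain specificity through counterstaining or Cre. Laboratories report mixed results, so first confirm GFP in both classes in fixed, immunostained pieces.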